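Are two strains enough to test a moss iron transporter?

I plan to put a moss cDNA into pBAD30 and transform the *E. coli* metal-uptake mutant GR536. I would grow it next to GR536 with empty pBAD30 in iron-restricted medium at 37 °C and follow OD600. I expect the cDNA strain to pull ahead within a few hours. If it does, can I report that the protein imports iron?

Best answer: No, because an irrelevant cDNA could win that comparison. GR536 carries prophage ϕ80, and empty pBAD30 promotes early lysis in it, with phage titres that can rise a thousandfold or more. An unrelated insert can lessen the lysis, which looks just like rescue.

The change that matters most is your negative control. Use pBAD30 with an unrelated insert or with its cloning site deleted, and also grow GR536 without any plasmid. This repair works under your conditions, although some lysis may remain. An inactive mutant of the moss protein is a good addition.

Then proceed as follows.

1. Grow all the strains in both iron-restricted and iron-replete medium. Omit antibiotic so that the plasmid-free host gets the same treatment.

2. Read OD600 about every six minutes and plot it on a linear axis. Include empty pBAD30 if you want to see its effect, which appears as an extra stall or dip below about 0.25.

3. To look for phage, centrifuge samples from around the dip and spot tenfold dilutions of supernatant on a soft-agar lawn of a sensitive strain. PFU/mL equals plaques × fold dilution / mL spotted. Far more plaques than the plasmid-free host gives point to induction. No plaques suggests other toxicity or a phage your lawn cannot detect.

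4. Count viable cells as well, since a culture can grow almost normally while releasing plenty of phage.

5. If you need to retain the empty vector, remove the host's FRT-flanked resistance cassettes with FLP recombinase. The prophage stays, but lysis falls greatly.

Report complementation only if the moss construct outgrows the plasmid-free host and your replacement controls specifically when iron is restricted. Then measure iron uptake before calling the protein an importer.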